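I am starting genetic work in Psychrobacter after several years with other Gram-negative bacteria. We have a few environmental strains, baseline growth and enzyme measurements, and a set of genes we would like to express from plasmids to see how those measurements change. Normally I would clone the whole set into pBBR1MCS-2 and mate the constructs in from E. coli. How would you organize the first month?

Spend the beginning of it validating an empty vector in each recipient. Your usual plasmid can fail to replicate in this genus despite its wide range elsewhere, which would strand the whole set in E. coli. Switching to ColE1 is no dependable cure.

First, for strains without an established vector, request a shuttle built on a native Psychrobacter replicon, such as pPS-BR. Check that its marker suits your strains and that its replicon is not closely related to their resident plasmids. Alternatively, equip your usual backbone with a Psychrobacter plasmid's origin and replication gene, including the promoter.

Next, run matched matings with the empty shuttle and ordinary pBBR1MCS-2, and express the yields per recipient. The ordinary vector has worked for complementation in at least one strain, and nobody has established why laboratories differ, so let each strain decide. Colonies from the shuttle alone suggest a replication problem. Two failures call for a transfer control in a permissive host, followed by checks of selection, restriction and other replicons.

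Last, extract intact plasmid from purified transconjugants and determine the proportion still resistant after an assay's worth of unselected growth. Then start cloning.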